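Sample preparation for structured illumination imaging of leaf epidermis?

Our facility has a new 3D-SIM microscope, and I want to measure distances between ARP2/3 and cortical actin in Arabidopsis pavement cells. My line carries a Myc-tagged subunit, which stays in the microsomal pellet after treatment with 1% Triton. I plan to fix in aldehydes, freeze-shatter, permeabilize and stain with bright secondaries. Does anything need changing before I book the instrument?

Change the fixation, because no optics can recover protein that has washed away. Detergent can remove ARP2/3 from aldehyde-fixed cells even though it stays in your Triton-treated pellet. Tether it with the amine-to-thiol crosslinker MBS, both before and during fixation.

Dilute MBS from dry DMSO at the last moment into PEM (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9) containing 0.05% Triton. Exclude Tris, glycine and thiols. At room temperature, give the leaves 20 minutes in 400 µM MBS without aldehydes, then an hour in 200 µM MBS with 2% fresh formaldehyde and 0.5% glutaraldehyde. Wash, shatter, and permeabilize for an hour in PBS with 0.1% Triton. Swapping to saponin has not been shown to replace crosslinking.

This advice has only qualitative support from one laboratory, so check it on an ordinary confocal first. Image tagged and untagged leaves, with and without MBS, at matched settings, scoring only cells whose actin antibody labeling proves access. When you move to SIM, remember that proximity to actin does not establish nucleation.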